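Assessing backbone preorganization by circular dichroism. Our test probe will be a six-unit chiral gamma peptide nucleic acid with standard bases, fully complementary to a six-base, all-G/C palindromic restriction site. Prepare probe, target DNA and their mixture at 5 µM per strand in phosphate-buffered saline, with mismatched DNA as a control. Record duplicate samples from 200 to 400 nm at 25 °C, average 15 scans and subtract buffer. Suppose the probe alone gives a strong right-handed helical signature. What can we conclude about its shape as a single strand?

The target is palindromic, so a probe fully complementary to it is also complementary to itself. With standard bases, two copies can form an antiparallel duplex of six G:C pairs. Short length offers little protection here: PNA duplexes lack backbone charge repulsion, and gamma substitution generally stabilizes them further. At 5 µM and 25 °C, the probe-only sample is likely to be largely duplex.

That duplex would itself give a strong right-handed signature, so the spectrum cannot establish that the single strand is preorganized, although it may well be. Buffer subtraction and mismatched DNA do not address self-pairing. The mixture is also ambiguous, because probe and target homoduplexes compete with the hybrid.

Measure a non-self-complementary probe with the same backbone and similar base composition. Also record UV and CD melting curves of the original probe over at least a tenfold concentration range; a transition that moves to higher temperature with concentration indicates association. Helicity supports single-strand preorganization only where it persists under conditions in which the probe is monomeric.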